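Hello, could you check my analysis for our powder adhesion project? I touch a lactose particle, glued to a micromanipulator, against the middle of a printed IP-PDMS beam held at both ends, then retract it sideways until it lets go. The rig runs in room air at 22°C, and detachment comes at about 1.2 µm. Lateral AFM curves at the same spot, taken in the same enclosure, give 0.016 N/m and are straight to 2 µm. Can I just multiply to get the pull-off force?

Yes, you can. A dry calibration misleads when beams like these are then used in liquid, where immersion itself, far more than warmth or soaking time, can cut stiffness about sixfold. Yours are calibrated and used in air, so the measured value applies.

Take F = kδ, which gives 0.016 N/m × 1.2 µm, or about 19 nN, within your verified linear range. Do this for each detachment and report the spread. A model lacking prestress may predict a much softer beam, but that is no reason to adjust your measurement.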